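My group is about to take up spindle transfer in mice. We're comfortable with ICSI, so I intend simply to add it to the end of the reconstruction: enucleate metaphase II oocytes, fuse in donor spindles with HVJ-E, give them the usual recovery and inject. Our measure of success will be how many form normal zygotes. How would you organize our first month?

Spend it choosing the order of the two procedures. Adding ICSI after recovery tends to cost about 20 normal zygotes per hundred surviving oocytes, and some oocytes leave metaphase II before you inject them. Starting with ICSI holds fertilization close to its usual level. Not all groups see the same thing, which is why you should measure it at your own bench.

In each of several sessions, collect oocytes 16–18 hours after hCG, culture for 30–60 minutes and divide them three ways.

- Give one set ICSI alone.
- Take another through your proposed sequence.
- Inject the last set while intact, move them instantly into 2.5 µM cytochalasin B for 5–10 minutes, and replace their spindles. Rinse thoroughly after fusion.

Note how many survive, and then what proportion of those show two pronuclei plus a second polar body.

Should both reconstructed sets do poorly, work on oocyte age, handling and cytochalasin removal. Should both equal ICSI alone, stay with your plan. Should the set injected first be consistently better, build your routine around that order.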